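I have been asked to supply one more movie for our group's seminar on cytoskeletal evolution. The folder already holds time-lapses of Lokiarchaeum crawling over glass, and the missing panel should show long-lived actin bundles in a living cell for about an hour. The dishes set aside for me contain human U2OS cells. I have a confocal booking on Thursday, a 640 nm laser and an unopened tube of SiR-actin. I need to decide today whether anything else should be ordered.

I would normally pick a probe by its record in eukaryotes, a habit that fails for Asgard actin. Lokiarchaeum hardly stains with SiR-actin and calls for original FastAct instead. But my dishes hold human cells, so that record is exactly the relevant evidence, and SiR-actin is well suited to their stable stress fibres. I will use the tube I have, follow the supplier's instructions at a low dose suitable for time-lapse work, and check cell shape and movement against an untreated dish. Nothing needs ordering.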